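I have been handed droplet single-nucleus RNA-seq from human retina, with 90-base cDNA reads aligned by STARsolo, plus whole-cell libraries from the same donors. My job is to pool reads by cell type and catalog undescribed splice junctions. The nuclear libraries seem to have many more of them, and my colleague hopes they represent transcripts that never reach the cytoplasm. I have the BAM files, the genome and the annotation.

Nuclei are full of unspliced introns, and introns are full of repeats. STAR can explain a repeat read containing an edit or variant by splitting it across two neighboring copies. Barcodes change nothing about that. My usual motif, overhang and donor-recurrence filters could pass these false introns, and UMIs would only confirm that several molecules were misaligned alike. Intronic RNA makes the problem roughly five- to eightfold more common in depleted than poly(A) bulk brain libraries, but I must measure it for nuclei.

I will therefore apply the EASTR test before building the catalog.

First, I cut out 100 bases centered on each splice site. I align each pair with minimap2, using k-mer 3, window 2, chaining score 25, match 3, mismatch 4, gap opening 12/32 and extension 2/1. Pairs that do not align stay.

For the rest, I need three queries: the middle 30 bases of each aligned segment, and a hybrid joining 15 exonic bases from each side. Bowtie2 in end-to-end mode, reporting multiple hits, gives their genomic counts.

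Similarity is two-anchored when it reaches at least seven bases either side of both sites and the starts differ by under 14. I flag those cases if both segments map repeatedly or the hybrid maps contiguously. Otherwise, an offset of at least 43 with no hybrid hit suggests a duplicated exon, which I keep. Anything left gets flagged only when both segments have about ten hits or more.

Then I remove the supporting alignments, screen the annotation too, and recount distinct junctions, recording flagged fractions separately for nuclei and cells.

The evidence for this test is mainly annotation agreement, so I will check that removals are mostly unannotated with poor SpliceAI scores, and inspect tandem gene families. Any surviving nuclear excess is worth pursuing, though still unproven.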